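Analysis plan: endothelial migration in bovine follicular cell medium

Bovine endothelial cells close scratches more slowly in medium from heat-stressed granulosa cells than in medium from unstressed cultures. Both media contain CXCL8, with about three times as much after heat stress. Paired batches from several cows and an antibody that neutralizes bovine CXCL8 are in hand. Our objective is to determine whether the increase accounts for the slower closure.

The usual first choice would be one saturating antibody dose. However, if ordinary CXCL8 levels support migration, eliminating the signal could leave closure slow and conceal its role. We will therefore seek the dose that cancels only the increase.

Both media will be tested on scratches with 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL antibody, with the range adjusted for potency and CXCL8 load. Each dose will have matched isotype wells, and serum will provide a positive control.

Our endpoint, calculated from percentage closure, will be (stressed with antibody − stressed with isotype)/(unstressed with isotype − stressed with isotype). We will select the smallest dose approaching 1 that spares migration in unstressed medium. That dose and its neighbors will be confirmed in other cows, with retitration where CXCL8 differs. If controls slow without any rescue, lower and intermediate doses will come before other candidates.

An intermediate optimum is unproven in this system, so we will also add graded recombinant bovine CXCL8 to unstressed medium.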